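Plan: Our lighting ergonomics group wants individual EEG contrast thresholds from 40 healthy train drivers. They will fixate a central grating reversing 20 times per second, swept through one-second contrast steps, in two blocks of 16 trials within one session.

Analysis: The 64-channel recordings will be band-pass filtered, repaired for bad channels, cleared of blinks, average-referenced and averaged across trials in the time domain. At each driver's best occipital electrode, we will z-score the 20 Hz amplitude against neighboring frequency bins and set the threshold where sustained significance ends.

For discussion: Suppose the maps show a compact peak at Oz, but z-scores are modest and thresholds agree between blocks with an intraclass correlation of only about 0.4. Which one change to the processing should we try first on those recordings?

A compact peak at Oz suggests that we are recording the intended visual response. Twenty reversals per second puts the main response at 20 Hz, so we have the right frequency, and its survival through time-domain averaging argues against badly scrambled trial timing. Blinks contribute little at that frequency, so more aggressive blink removal is unlikely to help.

The one-second steps are more troublesome. Scoring against neighboring bins works best with long recordings, where many narrow bins sit close to the signal. Ours are 1 Hz apart, so each admits considerable noise, and the neighbors span uneven beta and neck muscle activity. Widening that range would reach alpha, zero padding would add no information, and joining steps would blur contrast. Estimating noise across trials could steady the denominator, but would leave the response just as buried.

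Choosing one best electrode also suits a strong response better than the faint one near threshold. With only 16 trials, chance can decide which electrode wins, and one noisy step can break a run of significance. Extrapolating amplitude to zero would soften that dependence, but it needs several steps clearly above noise, which our modest z-scores may not provide.

We do have unused information in the other channels. The average reference leaves much of the background shared across the back of the head, whereas our response is concentrated at Oz. Simply pooling occipital electrodes would probably dilute it. Subtracting the surrounding electrodes should cancel shared background while retaining much of a compact peak. A filter learned for each driver could do this too, but fixed weights avoid fitting noise in short, weak recordings.

We should first replace the best-electrode signal with a surface Laplacian centered on Oz, keeping the threshold rule unchanged. Because it can amplify local muscle and electrode noise, we should build it from clean, uninterpolated neighbors, using the same ones in both blocks. We can be moderately confident of better z-scores, but less sure of the intraclass correlation, since healthy drivers may differ too little in true threshold for it to become high.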